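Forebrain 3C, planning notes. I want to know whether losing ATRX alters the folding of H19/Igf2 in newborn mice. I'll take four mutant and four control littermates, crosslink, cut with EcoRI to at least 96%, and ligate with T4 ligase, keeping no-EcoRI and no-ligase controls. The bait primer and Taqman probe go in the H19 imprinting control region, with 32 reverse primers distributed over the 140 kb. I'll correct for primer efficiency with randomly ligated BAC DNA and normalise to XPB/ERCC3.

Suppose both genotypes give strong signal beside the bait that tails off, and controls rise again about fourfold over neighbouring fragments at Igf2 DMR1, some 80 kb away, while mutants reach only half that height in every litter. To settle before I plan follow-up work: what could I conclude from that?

Let's imagine we report altered folding and turn out to be wrong. What could have slipped past the controls? Random collisions along the chromosome are one candidate, since they need both cutting and ligation, and the BAC correction doesn't remove them. But they produce a signal that falls with distance, which is the tail we see beside the bait. To explain DMR1, they would have to favour one fragment 80 kb away fourfold over its neighbours, and do so less in mutants. Simple proximity won't do that, and we have already corrected for primer efficiency.

Could mutant libraries just be poorer, or XPB be an imperfect normaliser? We would need a twofold error in every litter, and it would scale the whole profile. With strong signal beside the bait in both genotypes and near-complete digestion, that is unlikely.

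We might also be comparing different cell mixtures, because ATRX loss can kill forebrain neurons. Halving the peak would require losing at least half the share of cells that make the contact. That is a large shift, and an unlikely sole explanation with matched dissections.

We can conclude that the ICR preferentially contacts Igf2 DMR1 in newborn forebrain, and that ATRX loss alters this folding, roughly halving the contact signal. This is a population average, so it doesn't identify the parental allele or show that ATRX acts directly. We can reasonably proceed to allele-specific 3C, ATRX, CTCF and cohesin ChIP at the ICR, and H19/Igf2 expression.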